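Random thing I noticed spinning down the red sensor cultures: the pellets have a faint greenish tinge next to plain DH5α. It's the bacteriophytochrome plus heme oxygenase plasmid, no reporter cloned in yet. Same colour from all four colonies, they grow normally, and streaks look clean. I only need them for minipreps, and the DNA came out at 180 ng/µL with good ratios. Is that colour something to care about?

No, that colour is expected. The heme oxygenase converts some of the cells' heme into biliverdin, a green pigment that the bacteriophytochrome binds as its chromophore. It needs no reporter to show up, and it's a nice hint that the heme oxygenase is working, though it doesn't yet tell you that the sensor switches.

The pigment won't affect your cloning, and 180 ng/µL with good ratios is a perfectly good prep, so go ahead and put the reporter in. There's no need to keep miniprep cultures dark, either.

When you get to measuring the reporter, keep this reporter-free strain as your background control, since it carries the same pigment. It's worth freezing a glycerol stock now.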